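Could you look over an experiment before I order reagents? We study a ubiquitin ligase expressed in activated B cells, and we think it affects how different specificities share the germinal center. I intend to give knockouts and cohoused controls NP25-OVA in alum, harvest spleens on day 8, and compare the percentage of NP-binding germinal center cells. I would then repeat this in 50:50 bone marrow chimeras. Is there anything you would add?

Change the antigen first. At roughly 17 or more NP per OVA, hapten binders have such an avidity advantage that there is almost no OVA response left to displace. Both experiments could come back negative even if you are right. You need conjugates that let the two populations coexist, with a different winner for each.

1. React OVA (10 mg/mL, carbonate buffer, pH 8) overnight at room temperature with NP-OSu (100 mM in DMSO), using about 1, 5 and 10 moles per mole of protein. Remove any precipitate and dialyze against PBS.

2. Calculate loading as (A430/4230)/(A280/30590). Around 3 should favor OVA, and around 9 should favor NP.

3. Verify every batch in wild-type animals on day 8 after 100 µg intraperitoneally, mixed 1:1 with alum. Keep a pair that straddles the switch and leaves both populations clearly detectable. Everything else depends on this pilot.

4. Immunize separate groups of each genotype with each preparation. On harvest day, incubate singly biotinylated OVA with streptavidin-PE at a 4.1:1 molar ratio for two hours on ice. Stain one tube with this tetramer and another with NP-PE, gating live B220+ Fas+ GL7+ cells.

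5. Divide the usual winner's frequency by the usual loser's in every mouse, and compare genotypes. Show the two frequencies, their total and germinal center size too.

6. Look for reversal. Losing a restraint on dominance should help OVA at low loading and NP at moderate loading. If one specificity gains regardless, suspect the repertoire or that antigen.

7. Compare naive precursor frequencies and serum IgG1 against both targets, and use ELISA to confirm that coupling spared the OVA epitopes.

Test intrinsic action by deleting the ligase only in B cells, allowing for a partial effect. Your chimeras ask whether mutant cells beat wild-type neighbors, which is a separate question. This design has support from just one gene at day 8, and a shifted ratio may originate before germinal center entry.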